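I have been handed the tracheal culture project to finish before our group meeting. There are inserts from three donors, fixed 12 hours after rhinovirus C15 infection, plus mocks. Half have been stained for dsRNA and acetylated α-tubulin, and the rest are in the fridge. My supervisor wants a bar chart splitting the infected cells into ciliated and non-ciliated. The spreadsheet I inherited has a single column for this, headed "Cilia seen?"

My only identity marker is one that this virus can disrupt. By 12 hours, ciliated cells can lose apical tubulin yet keep FOXJ1, so that column could put them in the wrong bar. I will add FOXJ1 when staining the remaining inserts and count every infected cell with a positive nucleus as ciliated. Cilia get their own column as a sign of damage.

Not every lab sees this, so I will check whether FOXJ1-positive cells lack tufts more often when infected than in mocks or neighboring cells. Otherwise, they may simply be immature.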